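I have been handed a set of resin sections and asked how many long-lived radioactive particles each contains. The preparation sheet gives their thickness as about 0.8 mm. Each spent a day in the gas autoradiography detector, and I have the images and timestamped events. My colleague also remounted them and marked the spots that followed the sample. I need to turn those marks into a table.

That 0.8 mm is far above the roughly 100 µm below which air pockets mostly stop mattering. Pockets can mimic weak grains, even spectrally, and they would have followed the remounted sample too.

I will therefore plot each spot's counts in about 25 equal time bins, starting from the beginning of its run. If the rate holds constant within noise, I will accept it. If it builds for hours and then settles, I will flag a probable pocket. If it dies away, I will suspect dust or electronics. Spots too sparse to judge get their own column.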